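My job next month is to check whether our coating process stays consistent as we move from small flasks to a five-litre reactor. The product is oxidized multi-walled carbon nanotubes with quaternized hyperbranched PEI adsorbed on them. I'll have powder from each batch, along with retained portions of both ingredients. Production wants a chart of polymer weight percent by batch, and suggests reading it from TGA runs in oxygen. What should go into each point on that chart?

Each point needs to track polymer, and I can't assume the burn-off does. In oxygen, these hybrids lose far more below 400 °C than their nitrogen-derived polymer content and the bare tubes' loss together explain, probably because some tube carbon burns with the coating. Matching curves therefore wouldn't establish matching loadings.

I'll wash unbound polymer out of every batch, dry it, and get its nitrogen mass percentage, N, by elemental analysis. I also need N for the tubes and the exact quaternized polymer that went into that batch, since quaternization and counterions change the nitrogen content. Then:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes)

Is that sure to give the true loading? No. It is a workable estimate, but its accuracy for these materials isn't established. I can rely on it as a practical basis for the chart, and on TGA as qualitative evidence that a coating is present. Production will get one nitrogen-based estimate per batch, with the curves filed alongside.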